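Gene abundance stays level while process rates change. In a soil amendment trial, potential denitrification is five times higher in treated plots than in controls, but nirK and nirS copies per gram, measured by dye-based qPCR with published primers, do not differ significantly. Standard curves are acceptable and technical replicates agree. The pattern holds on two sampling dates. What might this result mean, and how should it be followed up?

The likeliest meaning is that the amendment increased activity per cell without much changing denitrifier numbers. This is common, because potential assays reflect the enzyme pool, whereas DNA counts include inactive and dead cells. Alternatively, the responding organisms may be a small part of the total or missed by the primers, or nonspecific products may be masking a change.

I would follow up in this order:

1. Check the confidence interval on the treatment ratio, using plots as replicates and dry soil mass, since a twofold increase can easily go undetected. Test dilutions and a recovery spike, as amendments can affect inhibition and extraction.

2. Deep sequence the products from both treatments. Good curves, a single band and a matching Sanger read do not establish specificity, and the reads will reveal both off-target amplification and shifts among denitrifiers. If many are not nir, the counts are probably inflated, so raise the annealing temperature or use clade-specific primers.

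3. If the products are right, measure transcripts in soil flash frozen alongside the rate assay, together with pH, nitrate and soluble carbon. More transcripts per gene would support greater activity per cell.

4. If the gap remains, use metagenomics to find missed lineages, and consider fungal denitrification.

Also inspect the existing nitrous oxide time courses. A steeper line from the outset supports a larger active enzyme pool, while upward curvature suggests induction or growth during the assay.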